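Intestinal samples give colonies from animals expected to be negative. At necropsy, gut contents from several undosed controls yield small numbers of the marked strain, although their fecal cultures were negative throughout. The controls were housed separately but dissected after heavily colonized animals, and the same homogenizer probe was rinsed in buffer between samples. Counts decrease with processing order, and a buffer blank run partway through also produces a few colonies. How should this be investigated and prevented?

This is almost certainly carryover on the homogenizer probe. The positive blank and the decline with processing order both point to it, and a buffer rinse leaves material trapped inside the shaft. Shared dissection tools or contaminated buffer are the other candidates. Negative feces alone can't exclude gut carriage, but real colonization is unlikely in undosed, separately housed animals and wouldn't explain the blank.

To locate the source, plate unused buffer, then homogenize a heavily colonized sample, rinse as usual and run several fresh blanks. Falling counts implicate the probe, whereas growth from unused buffer implicates the stock. Plate rinses of the scissors and forceps too, and culture any control material that never touched the probe.

Next time, use closed bead tubes or disposable probes. Dissect and process controls first, with fresh instruments and gloves for each animal, then work from the lowest expected burden to the highest. If you must share the probe, dismantle and clean it, soak it in a compatible disinfectant for the full contact time, and rinse with fresh sterile water so residue doesn't depress counts. Run blanks at the start, between groups and at the end.

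Report these control results as compromised, and don't subtract the blank, because carryover varies between samples. High counts are probably sound, but low counts from dosed animals processed after heavily colonized ones need repeating.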